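How far can a working concentration be trusted? Tumour cells in blood are counted by staining the protein cytokeratin. Directly labelled antibodies find cells rich in it but miss most with little, many of which appear once a secondary antibody amplifies the signal.

Embryonic neurons offer another case. A guidance protein laid in stripes repels one population at a concentration that another seemingly ignores, although the second accumulates on fivefold stronger stripes. Both tests turn a difference of degree into yes or no.

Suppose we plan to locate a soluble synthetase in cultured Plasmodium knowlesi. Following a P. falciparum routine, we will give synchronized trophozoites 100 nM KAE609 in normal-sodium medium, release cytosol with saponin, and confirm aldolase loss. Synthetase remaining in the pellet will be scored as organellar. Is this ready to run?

A strength established elsewhere is deciding the result, and reluctant responders may fall below it. Aldolase resembles the bright cells and repelled neurons, while cytosolic synthetase might stay behind and be misassigned.

A pilot is needed. In P. falciparum, a cytosolic enzyme can leak partly at 100 nM and fully at 1 µM, for unknown reasons. In P. knowlesi this is only a suspicion. First establish drug-dependent aldolase release, checking stage and saponin lot if it fails. Then compare vehicle, 100 nM and 1 µM for 2 h. Accept a dose only if it clears a deliberately cytosolic version of the synthetase while soluble organelle markers remain.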